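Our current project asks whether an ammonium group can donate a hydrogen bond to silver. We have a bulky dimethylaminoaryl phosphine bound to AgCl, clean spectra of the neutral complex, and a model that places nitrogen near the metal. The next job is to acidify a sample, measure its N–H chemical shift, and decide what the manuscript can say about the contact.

The shift bears on this question only if silver is still in the molecule, so establish that first.

1. Dissolve about 10 mg in CD₂Cl₂ and record ¹H and proton-decoupled ³¹P spectra at −70 °C. Later changes are judged against these.
2. Choose HCl. This matters most, because chloride apparently binds silver and holds it in a soluble ammonium dichloroargentate zwitterion. Triflic acid gives solid AgCl and phosphonium salt despite cooling. HBF₄ is untested but probably shares the risk.
3. In a dry ice bath, add one equivalent of 4 M HCl in dioxane, or 0.25 µL per µmol. A little concentrated aqueous HCl also serves, so rigorous drying is unnecessary.
4. Transfer cold and acquire at −70 °C. Some starting complex may remain.
5. If the new phosphorus signal is shapeless, warm to −60 °C and then −50 °C to resolve a broad doublet. Breadth alone does not show silver loss. Go no warmer, because slow decomposition sets in.
6. Check the metal with proton decoupling on. Expect Ag–P coupling about a quarter smaller than before. Phosphonium P–H coupling is almost the same size, near 500 Hz, but collapses on decoupling.
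7. Check nitrogen. Look for an N–H near 10 ppm and N-methyl protons about 1 ppm further downfield, then confirm by ¹H–¹⁵N HSQC.
8. Model the zwitterion, since this preparation does not supply the simple AgCl cation. Include both N–H···Ag and N–H···Cl conformers. They can be nearly equal in energy and indistinguishable in these spectra, so a downfield N–H cannot justify claiming a hydrogen bond to silver.

This guidance rests on one ligand, with the dichloride assigned from computed NMR parameters. Find your own temperature limit by repeating spectra at each step and watching for decay.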